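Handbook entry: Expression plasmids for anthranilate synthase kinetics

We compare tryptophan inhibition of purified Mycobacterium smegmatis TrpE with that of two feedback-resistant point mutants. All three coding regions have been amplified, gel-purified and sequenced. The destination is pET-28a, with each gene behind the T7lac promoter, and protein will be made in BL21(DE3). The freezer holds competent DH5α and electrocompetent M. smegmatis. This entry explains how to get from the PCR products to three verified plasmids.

A hasty plan would see "feedback-resistant trpE," send the ligations straight into M. smegmatis, and lose them, because this vector cannot replicate there.

That detour belongs to shuttle plasmids with a constitutive promoter such as hsp60, which is active in E. coli. Such variant constructs can fail entirely in DH5α while the wild type clones, probably because the unregulated enzyme drains chorismate or makes excess anthranilate. The mechanism is unproven, but it requires expression. Our genes sit behind T7lac, and DH5α has no T7 RNA polymerase, so they stay essentially silent. Clone them in the ordinary way.

1. Cut the vector and inserts with two enzymes that leave incompatible ends, and purify the fragments. This fixes orientation and limits empty vector.
2. Ligate at about three moles of insert per mole of vector. Include a reaction without insert to show the background.
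3. Transform DH5α, allow an hour of recovery, and grow overnight at 37 °C on LB with 50 µg/mL kanamycin. The recovery gives resistance time to develop.
4. Test several colonies per construct by PCR across a vector-insert junction, since resistance alone does not prove that an insert is present. Expect the mutants to clone about as readily as the wild type.
5. Miniprep the positives, check them by digestion, and sequence the promoter and whole insert. This confirms each substitution and catches PCR errors.
6. Move the verified plasmids into BL21(DE3), and withhold IPTG until mid-log phase, so that the cells grow before they make much enzyme.

If all three constructs fail, check the ligase, DNA ends and competent cells. Reconsider the cloning host if these alleles are later moved behind a constitutive promoter.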